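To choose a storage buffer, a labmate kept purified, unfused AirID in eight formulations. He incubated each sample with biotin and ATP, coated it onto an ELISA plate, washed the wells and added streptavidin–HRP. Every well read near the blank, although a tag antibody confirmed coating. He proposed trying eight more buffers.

His plate measures biotin attached to AirID itself. Unlike BioID and TurboID, unfused AirID shows no detectable self-labelling when active, although bait fusions can become labelled. That evidence comes from limited blotting, but it means all eight buffers could be fine.

He should incubate each sample with biotin, ATP and an AviTag protein, capture that substrate through a separate tag, wash and measure its biotin. Signal above a no-enzyme control establishes catalysis. Demonstrating proximity labelling additionally requires a bait fusion and a known partner.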